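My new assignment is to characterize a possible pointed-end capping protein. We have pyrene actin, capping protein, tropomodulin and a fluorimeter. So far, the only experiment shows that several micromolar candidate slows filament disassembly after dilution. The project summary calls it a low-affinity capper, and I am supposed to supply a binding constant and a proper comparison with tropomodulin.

The only filaments tested so far were shrinking. Preventing loss and blocking addition are separate activities, and the second can need a hundredfold or so less protein. Our supposedly feeble capper could equal tropomodulin against growth. This behavior is known from one family in vitro, so I cannot convert the existing number, and ours may be weak at both jobs.

Elongation therefore comes first. I will incubate the candidate with seeds made of 0.8 µM F-actin and 8 nM capping protein, add 2 µM monomers (8% pyrene-labeled) in polymerization buffer, and fit initial slopes. Above all, the series must start at low nanomolar and extend until it brackets the midpoint. Micromolar doses alone might all saturate.

For disassembly, I will polymerize 10 µM actin (20% labeled) with 0.1 µM capping protein, incubate with the candidate, dilute below the pointed-end critical concentration of about 0.6 µM, and fit single exponentials. Tropomodulin goes through both assays too.

Dividing each rate by its untreated control gives r. I will fit r = 1 − A·c/(K + c), with concentration c, maximal fractional inhibition A and midpoint K.

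Then come the controls. Tens of nanomolar protein cannot sequester enough of 2 µM actin to inhibit strongly, but I will still test monomer binding by sedimentation velocity and confirm unchanged barbed-end growth by single-filament microscopy. I will also look for nucleation at high doses, because new barbed ends could hide inhibition.

To explore cooperation, I can repeat the disassembly titration with fixed, partly inhibitory tropomodulin, noting the isoform. A lower midpoint would suggest cooperative binding, while added protection alone would suggest coexistence.

I will report the elongation K as an apparent dissociation constant and the disassembly K as a half-maximal inhibitory concentration, each beside tropomodulin's. If only the first is low, we have a potent growth blocker that protects weakly against loss. True affinity still requires direct binding measurements.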